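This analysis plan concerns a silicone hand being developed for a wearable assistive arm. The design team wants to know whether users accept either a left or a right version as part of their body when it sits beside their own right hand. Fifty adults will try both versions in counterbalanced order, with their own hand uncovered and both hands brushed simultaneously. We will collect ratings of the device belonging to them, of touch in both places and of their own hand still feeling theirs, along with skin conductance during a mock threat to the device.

The primary endpoint will be the rating "The silicone hand felt like part of my body". We will compare versions with a two-sided paired t-test and report the mean right-minus-left difference with its 95% confidence interval.

Touch ratings will not enter this endpoint. Simultaneous brushing beside a visible hand can produce touch in both places even when a wrong-sided device is less strongly owned. An overall acceptance score could therefore make the versions look interchangeable when they are not.

We predict little difference in duplicated touch and will analyse it as a secondary endpoint. Because that prediction rests on sparse evidence, we will call the versions equivalent for touch only if the 90% confidence interval lies within our chosen margin of half a scale point either way. We will assess dissociation by testing each participant's ownership difference minus their touch difference against zero.

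Threat responses will provide an independent, probably weaker, check on ownership. We will also confirm that the real hand remains owned. The design recommendation will follow the primary endpoint.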